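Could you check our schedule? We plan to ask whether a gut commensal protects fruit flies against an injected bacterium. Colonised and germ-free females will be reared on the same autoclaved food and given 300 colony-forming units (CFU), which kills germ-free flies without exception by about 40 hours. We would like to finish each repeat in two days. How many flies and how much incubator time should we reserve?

Both numbers depend on the challenge, and yours drives the outcome to its extreme. Under those conditions, a real shift in the underlying process may leave no trace. Worm biologists see something similar when detergent strips the nuclear lining normally from mutants partly defective in loosening it, possibly because a little loosening is enough.

Your commensal might hinder the invader yet leave it ample capacity to kill, and you would report no protection. That is an extrapolation, but even 30 CFU can conceal a bacterial mutant's mild handicap while revealing a severe one.

Reserve time first for a threefold dilution series in germ-free flies, to find where 5–10% survive. Then use that dose and three times as much, provisionally 10 and 30 CFU, verified by plating. Four groups of over 50 means more than 200 flies per repeat. Deaths come later at these doses, so book about four days for each, and compare both timing and final survival.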